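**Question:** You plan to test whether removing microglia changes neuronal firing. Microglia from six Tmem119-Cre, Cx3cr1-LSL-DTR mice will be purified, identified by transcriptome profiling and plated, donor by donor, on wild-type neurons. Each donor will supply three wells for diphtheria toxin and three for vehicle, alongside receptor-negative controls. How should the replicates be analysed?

**Model answer:** Marker genes determine what is removed, which can misassign an effect if other cells share them. Smooth muscle actin misleads in this way in injured zebrafish hearts, where it marks cells lacking a fibroblast reporter.

Such confusion requires a second susceptible population. A living mouse of this cross has one: lung interstitial macrophages express both genes and die at about a tenth of the dose that reduces microglia. Systemic pilots therefore need expression-guided tissue sampling, low doses and early harvests.

These wells contain no lung, and their only receptor-bearing cells are independently identified microglia. Analyse as usual: average each triplicate, compare toxin with vehicle as six donor pairs, and judge that difference against the receptor-negative controls.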